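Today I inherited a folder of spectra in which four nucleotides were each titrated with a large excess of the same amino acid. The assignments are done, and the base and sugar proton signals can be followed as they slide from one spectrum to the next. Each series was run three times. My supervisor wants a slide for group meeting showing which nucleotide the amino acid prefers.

The customary shortcut is to fit one base proton per nucleotide and sort the constants, but different bases have no truly equivalent probe, and another choice could reorder my slide. Averaging across protons would let one badly determined number drag the result around.

I'll begin by fitting δ = δ₀ + Δδmax·L/(Kd + L) to every usable proton, with L as the amino acid concentration. Plotting log Kd against total observed movement should tell me whether the odd values belong to weak responders. I also need to look for curvature, since a straight trace can't separate Kd from Δδmax.

Provided the big, saturating responses agree, each nucleotide gets one simultaneous fit with a common Kd. The slide will show that value, its replicate interval, and a dot for each proton. If those responses clash, I'll present them individually and examine referencing, pH and metals, especially near the phosphate.

Before writing "prefers," I'll withhold every proton in turn and see whether the order holds, naming any that overturns it. I should also say that pooling is unproven for this chemistry, so anything we build on needs an independent binding measurement.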